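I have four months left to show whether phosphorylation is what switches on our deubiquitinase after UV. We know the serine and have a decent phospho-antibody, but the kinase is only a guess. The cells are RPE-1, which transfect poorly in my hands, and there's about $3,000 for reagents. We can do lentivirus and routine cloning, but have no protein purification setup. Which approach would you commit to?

I'd commit to lentiviral rescue with wild-type and non-phosphorylatable enzyme, reading activity in lysates with a ubiquitin probe. It needs neither purification nor the kinase's identity.

1. In weeks 1 to 3, test whether UV (start at 20 J/m² UVC, sampling from 0.5 to 4 hours) increases labeling with HA-ubiquitin vinyl sulfone or propargylamide. Use short labeling times, since saturation hides activation, and omit NEM. These probes require a cysteine DUB.
2. In parallel, clone tagged, guide-resistant WT, Ala, Gln, Glu and catalytically dead versions. Gln is cheap insurance, since Ala occasionally inactivates an enzyme and a polar replacement may spare it.
3. By week 8, make pools expressing near-endogenous levels and remove the endogenous enzyme with lentiviral CRISPR, or inducible shRNA with resistant constructs if it's essential. Use blasticidin or sorting, since hTERT RPE-1 is often puromycin resistant.
4. Before irradiating the pools, choose Ala or Gln by which keeps WT basal activity at matched expression. By week 13, compare activity, phosphorylation and substrate ubiquitination in three experiments. That mutant should lose the UV response if phosphorylation is the switch.
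5. Treat immunoprecipitated WT from irradiated cells with lambda phosphatase, with and without inhibitors. Reversal of activation is your most direct evidence, so try it early on the endogenous enzyme.

Allow roughly $900 for probes, $900 for cloning and virus, and $700 for beads and antibodies, keeping the rest spare. If the probe shows no change, assay immunoprecipitates with ubiquitin-rhodamine or diubiquitin. Leave kinase inhibitors for any remaining time.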